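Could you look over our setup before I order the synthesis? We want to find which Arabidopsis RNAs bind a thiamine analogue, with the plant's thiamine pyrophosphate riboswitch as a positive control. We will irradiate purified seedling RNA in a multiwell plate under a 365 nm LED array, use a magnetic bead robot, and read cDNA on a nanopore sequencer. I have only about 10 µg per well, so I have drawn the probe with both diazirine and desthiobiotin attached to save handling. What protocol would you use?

Change the synthesis order so that desthiobiotin goes on after irradiation. The tag or its spacer seems to cling weakly to RNA, and any crosslinks it promotes will survive your robot's washes. This can obscure the riboswitch on any sequencer, even if competition looks convincing. Late tagging sacrifices about half your material, but selectivity matters more.

1. Install a compact terminal alkyne, for instance by treating an amine with 4-pentynoic acid NHS ester. Prepare the matching diazirine-alkyne without the thiamine analogue.
2. Refold 5–10 µg of RNA per well and reserve an input fraction, f. Incubate with probe or control for 30 minutes, covering 10–100 µM. Include wells with excess free ligand.
3. Irradiate at 365 nm, starting with 15 minutes since lamps differ, and ethanol-precipitate.
4. React with 0.1 mM desthiobiotin azide, 0.5 mM CuSO₄, 2.5 mM THPTA and 5 mM ascorbate for one hour at 37 °C. Precipitate again.
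5. Denature, then bind to streptavidin beads for one hour. Wash twice each with 1% SDS, 50 mM NaCl buffer and 500 mM NaCl buffer.
6. Elute for five minutes at 95 °C in 95% formamide with 10 mM EDTA, and column-purify.
7. Measure the riboswitch and two unrelated RNAs by RT-qPCR, using percent input = 100 × f × 2^(Ct_input − Ct_pulldown). Pick the dose with the best target-to-unrelated ratio. The control should yield almost nothing, and competitor should leave unrelated RNAs unchanged.
8. Sequence probe and control in triplicate. Deplete rRNA if possible, or messenger coverage may be poor. Real enrichment can be under twofold, so begin with log₂ fold change above 0.5 and adjusted p below 0.05, then confirm hits by competition.

This advice rests on one bacterial riboswitch and its ligand, so let step 7 decide whether your plant samples are ready to sequence.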